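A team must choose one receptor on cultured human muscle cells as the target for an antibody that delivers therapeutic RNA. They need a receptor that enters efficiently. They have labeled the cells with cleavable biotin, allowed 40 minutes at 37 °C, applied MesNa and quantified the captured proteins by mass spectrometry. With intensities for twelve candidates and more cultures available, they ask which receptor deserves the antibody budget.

The choice depends on what generates each intensity. Let a receptor's starting surface signal be T. A fraction f enters, and a fraction r of the label still outside withstands MesNa. The warmed sample gives

W = Tf + Tr(1 − f).

Ranking by W therefore rewards abundance and failed stripping along with entry. In never-warmed, stripped cells, f is zero, leaving C = Tr. Substitution gives

f = (W − C)/(T − C).

When C approaches W, this rests on a small difference between noisy numbers, so it helps to reduce C physically.

To decide, estimate overall T, C and W by flow cytometry of fixed, permeabilized cells stained with fluorescent streptavidin. Corroborate C/T on a nonreducing blot against an unstripped dilution series. Neither fraction can be assumed: uptake differs among cultures, and HeLa residuals alone extend from about 2% to below 0.1% across labs.

Then repeat the uptake and chill for 10 minutes, staying at 0–4 °C and using PBS with magnesium and calcium. Perform three dark, 10–20 minute strips in fresh 300 mM MesNa, 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA. Rinse, quench in darkness (5 mg/mL iodoacetamide, 10 minutes), and wash.

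If the residual could reorder the candidates, incubate the intact cells with free streptavidin (25–50 µg/mL in PBS with 1% BSA, 30 minutes). It reaches only external biotin, lowering r. Five washes keep it from reaching the internal pool at lysis. This step is thinly supported and results vary elsewhere, so titrate until C matches unlabeled cells with intracellular staining undiminished.

Lyse in reductant-free RIPA (20 minutes), clarify (18,000 × g, 10 minutes), and dilute 1:4 in PBS with protease inhibitors. Bind to immobilized streptavidin, wash with detergent and high salt, and elute in PBS containing 150 mM MesNa and 0.1% Triton X-100.

Process C exactly like W, and obtain T from unstripped, unblocked cells. Calculate f peptide by peptide, then favor receptors with high f and signal well above C. Those that recycle or are degraded quickly will be underrated.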